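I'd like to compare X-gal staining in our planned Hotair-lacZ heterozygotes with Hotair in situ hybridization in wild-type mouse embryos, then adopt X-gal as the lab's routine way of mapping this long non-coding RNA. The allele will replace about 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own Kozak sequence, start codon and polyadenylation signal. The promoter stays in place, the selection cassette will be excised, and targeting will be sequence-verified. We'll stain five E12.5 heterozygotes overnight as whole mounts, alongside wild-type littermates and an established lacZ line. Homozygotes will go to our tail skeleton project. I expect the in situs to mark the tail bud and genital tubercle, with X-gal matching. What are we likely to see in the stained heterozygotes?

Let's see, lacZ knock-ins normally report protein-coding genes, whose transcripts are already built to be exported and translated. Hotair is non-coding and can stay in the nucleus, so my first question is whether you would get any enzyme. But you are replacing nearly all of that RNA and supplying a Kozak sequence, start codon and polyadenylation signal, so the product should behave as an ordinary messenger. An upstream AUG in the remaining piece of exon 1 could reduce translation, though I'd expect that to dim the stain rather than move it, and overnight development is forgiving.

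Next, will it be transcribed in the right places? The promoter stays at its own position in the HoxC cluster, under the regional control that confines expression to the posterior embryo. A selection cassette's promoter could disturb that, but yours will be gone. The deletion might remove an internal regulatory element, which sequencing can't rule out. And if the locus needs something in that stretch to produce a transcript at all, you could lose the whole signal. Starting inside exon 1 takes out the first intron and its splice sites, so what matters is whether this particular gene tolerates that starting point.

I can't work that out from the construct map, and plenty of genes do tolerate it. The answer here had to be found experimentally: replacing almost all of Hotair tends to give the tail vertebra phenotype without a usable reporter, while starting lacZ in exon 2 gives the expected posterior pattern. That's a slender record, and missing control or splicing sequences are just a plausible explanation, but your design is the kind that fails.

So I'd expect your heterozygotes to come out of the overnight stain with hardly anything above littermate background. Look at that first litter before planning any mapping around X-gal. If the established line turns blue and the probe lights up the tail bud and genital tubercle while your embryos stay pale, blame the allele.

I'd use this line for the skeletons and go on mapping the RNA by in situ hybridization. A routine X-gal method would call for a second allele with exon 1 and the first intron left intact.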